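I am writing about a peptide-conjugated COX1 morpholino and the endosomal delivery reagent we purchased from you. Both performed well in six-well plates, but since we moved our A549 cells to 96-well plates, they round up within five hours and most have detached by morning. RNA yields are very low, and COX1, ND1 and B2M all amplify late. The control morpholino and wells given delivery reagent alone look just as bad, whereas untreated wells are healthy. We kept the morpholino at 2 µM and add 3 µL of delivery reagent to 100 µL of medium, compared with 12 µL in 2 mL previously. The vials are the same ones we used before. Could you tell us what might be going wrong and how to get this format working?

The most likely cause is too much delivery reagent. Previously you used 12 µL in 2 mL, or 6 µL/mL, whereas 3 µL in 100 µL is about 30 µL/mL, five times as much. The equivalent dose is 0.6 µL per well. The damage with reagent alone supports this, and late amplification of B2M alongside COX1 and ND1 reflects cell loss, so these samples cannot tell you about knockdown.

For the next plate, we suggest the following:

- Prepare a master mix with 6 µL of reagent per mL of complete medium and 2 µM morpholino. Mix immediately and dispense 100 µL per well, which avoids tiny pipetting volumes and concentrated reagent landing on cells.
- Match your previous serum concentration and confluence, since sparse cultures and low serum can increase toxicity. Around 10,000 cells per well, seeded the day before, is a reasonable start.
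- Test the equivalent of 0.2, 0.4, 0.6 and 0.8 µL per well in triplicate, with reagent alone, control morpholino and COX1 morpholino, alongside untreated wells.
- Fill the outer wells with PBS to limit evaporation.

Inspect the cells at five hours and the next morning. At a suitable dose, control wells should look like untreated ones, with B2M within about one cycle. Choose the lowest dose that reproduces your earlier effect. Confirm this by COX1 protein or mitochondrial translation if possible, because a morpholino can work without reducing its target RNA.

If cells still detach at 0.6 µL, run a six-well control from the same master mix. Damage only in the small wells points to density or handling, so seed more cells and change medium gently without letting wells dry. Damage in both formats would justify trying a fresh vial and sending us the lot number. If the cells are healthy but RNA remains scarce, pool two or three wells or use a direct lysis RT-qPCR kit.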